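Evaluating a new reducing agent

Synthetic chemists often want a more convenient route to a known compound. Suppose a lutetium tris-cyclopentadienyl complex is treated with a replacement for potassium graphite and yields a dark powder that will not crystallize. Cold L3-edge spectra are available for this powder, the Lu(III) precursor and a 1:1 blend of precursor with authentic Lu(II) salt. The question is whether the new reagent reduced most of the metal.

Differentiate each normalized spectrum twice and look for loss of the precursor's shoulder. In d²μ/dE², it appears as a small minimum about 2–3 eV below the precursor's white-line maximum, apart from the large minimum of the white line itself. Process every spectrum on the same grid, with just enough smoothing to reproduce this feature between precursor scans.

The blend shows what incomplete reduction looks like, since its minimum is weakened. Provided that it is visible at comparable noise, a powder with no such minimum is consistent with predominantly Lu(II). A surviving minimum indicates Lu(III), and one that deepens over successive scans points to oxidation during measurement.

Searching for the familiar 7–8 eV divalent shift would wrongly condemn the reagent. Lutetium's 4f shell is already full, so the electron enters 5d and lowers the peak by only about 2 eV. Confirm that smaller shift and its reversal in air, because decomposition products might also lack the shoulder. A numerical conversion requires a mixture series, as the detection limit is unknown.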